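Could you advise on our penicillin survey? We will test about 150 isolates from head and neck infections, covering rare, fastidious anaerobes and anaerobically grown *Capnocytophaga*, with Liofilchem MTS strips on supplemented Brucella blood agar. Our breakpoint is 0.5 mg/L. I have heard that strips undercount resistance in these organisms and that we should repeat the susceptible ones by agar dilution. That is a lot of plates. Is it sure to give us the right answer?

It will give you the answer by the accepted reference method, and it is your best bet. Strips do miss about half of the penicillin resistance that agar dilution finds in such mixtures, but the cause is unknown. Hazy or slow growth may make strips read low. Alternatively, agar dilution may read high if haze is counted as growth or penicillin decays during incubation. I therefore cannot promise that it is right for every discordant isolate.

Take all your strip-susceptible isolates. Prepare doubling penicillin dilutions spanning 0.5 mg/L in Brucella agar containing 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Spot about 100,000 colony-forming units of each, alongside reference strains. Incubate anaerobically at 35 °C and read at 48 hours, or extend to 96 if the drug-free controls grow poorly. Use the same breakpoint as for the strips.

Doubling the strip rate is no substitute, since the gap varies by genus. Pour the plates, add the newly resistant isolates to your count, and publish that rate with the method stated.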